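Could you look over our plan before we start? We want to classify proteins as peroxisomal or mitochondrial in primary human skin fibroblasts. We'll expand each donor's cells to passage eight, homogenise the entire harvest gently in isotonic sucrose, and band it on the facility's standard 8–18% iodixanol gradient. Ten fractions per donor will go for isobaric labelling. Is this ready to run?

You're staking all your material on two populations differing in one respect, their buoyant density. Once particles reach equilibrium, it no longer matters how fast they got there, so large and small ones can finish side by side. Your mitochondria and peroxisomes may do so, leaving you with weak assignments and no cells for another attempt.

Ordinary pelleting deserves a trial, even though its fractions are impure, because profiling needs only reproducibly different distributions. After gentle lysis, a closely stepped series can distinguish these organelles clearly, probably through their sizes. In one human cancer line it resolves them better than your gradient, using about a quarter of the cells. The evidence from elsewhere is mixed: in mouse liver, pelleting and then denser iodixanol separates them well. For fibroblasts, treat this as something to test.

Use a spare culture before touching the donor harvests. Remove unbroken cells at 200 × g, put part of the lysate on your gradient, and take the rest through nine increasing spins to about 120,000 × g, saving the supernatant. Blot both series for peroxisomes and mitochondria. Add ER and lysosomal markers, since pelleting can struggle with peroxisome/ER and lysosome/mitochondrion. Then process the donors by whichever method gives your two organelles the more distinctive profiles.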